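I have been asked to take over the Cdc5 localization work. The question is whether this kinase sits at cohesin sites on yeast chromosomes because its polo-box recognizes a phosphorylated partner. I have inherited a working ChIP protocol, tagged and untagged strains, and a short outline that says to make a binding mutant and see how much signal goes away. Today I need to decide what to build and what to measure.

Everything hangs on what counts as a binding mutant. My first thought is H641A/K643M, since those two residues pinch the phosphate. But failing to bind a peptide in vitro is different from failing to dock in a cell, where that allele holds on to roughly half to two-thirds of its cohesin-site signal. I could end up chasing a second pathway to explain an incompletely disabled first one. The surviving cleft might cling to several sites on the partner, though that is only a guess.

I therefore need to alter the cleft, including its tryptophan. I will build W517F/V518A/L530A first, with W517F/H641A/K643M as a second strong allele. The evidence for the effect sizes is narrow, so I will include the pincer-only version and see for myself how partial it is.

How do I keep the cells alive? My first-choice allele cannot support growth, so I need repressible wild-type CDC5 beside the tagged mutant, which gets the native promoter. I will hold cells in G1, repress for about 30 minutes, and let them run into a G2/M block without lifting repression.

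For the readout I want several arm cohesin sites, as centromeres have comparatively little Cdc5. At each one, my retained fraction will be (mutant − untagged)/(wild type − untagged), all in ChIP/input units. Lingering subtelomeric signal would not mean that the allele had failed, since that binding survives cleft mutation.

What else could make the signal vanish? There might be less protein, so I will compare levels by immunoblot. The domain might also fold badly, which a blot cannot exclude. That means I need evidence from Scc1 with the kinase left intact. Its Cdk consensus sites are dispensable for recruitment, so I will replace serines 183, 194, 195, 219 and 220 with alanine as a group, then check that this Scc1 still binds chromosomes. I will conclude in favor of phosphorylation-dependent docking if changes on both sides remove Cdc5.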